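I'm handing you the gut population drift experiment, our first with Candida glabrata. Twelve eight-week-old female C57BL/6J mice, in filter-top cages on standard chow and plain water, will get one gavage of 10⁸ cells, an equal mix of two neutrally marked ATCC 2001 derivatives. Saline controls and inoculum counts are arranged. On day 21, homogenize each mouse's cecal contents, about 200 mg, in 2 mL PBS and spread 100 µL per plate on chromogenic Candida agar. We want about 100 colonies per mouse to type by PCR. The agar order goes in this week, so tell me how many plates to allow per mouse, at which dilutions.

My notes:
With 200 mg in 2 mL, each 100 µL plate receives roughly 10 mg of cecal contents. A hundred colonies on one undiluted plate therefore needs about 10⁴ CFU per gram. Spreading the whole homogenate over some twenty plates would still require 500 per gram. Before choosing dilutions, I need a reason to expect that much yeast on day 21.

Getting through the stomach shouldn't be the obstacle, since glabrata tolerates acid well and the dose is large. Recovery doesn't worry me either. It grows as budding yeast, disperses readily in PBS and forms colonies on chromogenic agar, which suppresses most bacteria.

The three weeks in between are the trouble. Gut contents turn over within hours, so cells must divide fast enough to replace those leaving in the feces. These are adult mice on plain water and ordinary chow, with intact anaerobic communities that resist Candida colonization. So I should expect few cells, but the order turns on whether few means hundreds per cecum or none. No argument from gut transit will settle that, and I have to rely on what has been found experimentally. Untreated mice can still carry roughly 10³ CFU per gram on day 21, although that rests on limited evidence and mice elsewhere clear similar doses within a week. Nobody has established why.

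Would such sparse carriage be enough? It gives about ten colonies per neat plate and 200 in the whole sample, so yes, provided I spread nearly all of it. We could then keep the resident bacteria, which antibiotics would disrupt.

I'll order twenty plates per mouse with no dilutions, 240 for the twelve, plus agar for controls and a small untreated pilot across several cages. If most pilot mice level off in their stool counts and remain positive in the cecum on day 21, the main experiment goes ahead on plain water.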